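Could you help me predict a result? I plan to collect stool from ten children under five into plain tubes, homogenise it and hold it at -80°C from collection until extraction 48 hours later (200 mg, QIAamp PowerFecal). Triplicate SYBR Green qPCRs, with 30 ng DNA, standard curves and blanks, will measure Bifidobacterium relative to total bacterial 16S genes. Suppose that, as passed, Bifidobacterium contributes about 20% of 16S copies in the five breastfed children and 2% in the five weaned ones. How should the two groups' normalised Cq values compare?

The breastfed children should have normalised Cq values about 3.3 cycles lower than the weaned children. Taking ΔCq as the Bifidobacterium Cq minus the total bacterial Cq, expect roughly 2.3 in the breastfed group and 5.6 in the weaned group.

With efficient amplification, the product doubles each cycle. A target making up 20% of 16S copies starts fivefold below the total and needs log₂(5), or 2.3, extra cycles to reach threshold. At 2%, it starts fiftyfold below and needs 5.6. Differences in amplicon length, primer coverage and threshold setting can shift both values, but should largely preserve the gap. At 90% efficiency, a tenfold difference would be about 3.6 cycles, and your standard curves will let you account for that.

You might wonder whether plain tubes without preservative could let the proportions drift. That would require bacterial growth or selective DNA degradation, which can occur while stool sits warm. Your samples are at -80°C from collection, where both are negligible over 48 hours. Freezing may kill some cells, but qPCR counts their DNA regardless. The kit's bead beating is suited to tough Gram-positive cells such as Bifidobacterium, and any modest shortfall in lysis would affect both groups similarly.

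Normalising to total 16S also cancels differences in how much of each 30 ng input is bacterial DNA. Individual children will scatter around their group's value, but the group difference should be about 3.3 cycles, corresponding to a tenfold higher relative abundance of Bifidobacterium in the breastfed children.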